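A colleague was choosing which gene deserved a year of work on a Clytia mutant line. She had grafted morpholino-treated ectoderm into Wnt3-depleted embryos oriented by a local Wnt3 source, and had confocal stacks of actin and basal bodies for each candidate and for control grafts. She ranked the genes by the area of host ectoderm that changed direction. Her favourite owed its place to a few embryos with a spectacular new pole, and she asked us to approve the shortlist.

The ranking cannot yet support that investment, because it may reward poor healing. An incompletely integrated graft can become an aboral pole without any candidate knockdown, and host cells pass the new orientation far across the embryo. A few such grafts could dominate an area score.

She should hide the basal body channel and reslice the actin stacks, using uncompressed embryos. Taking ungrafted ectoderm as the baseline, she should flag any graft that protrudes, forms a radial rosette, or has a smooth border ringed by elongated cells. She should then rank genes on flush, unflagged grafts alone, reporting the flagged fraction for every treatment because a knockdown might impair healing.

Low scores need attention too. Core polarity knockdowns reverse cells aborally while sparing oral and lateral neighbours, and a nearby Wnt3 source can mask even that. Candidates tested only near the source remain unresolved.

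These patterns rest on few embryos. Before starting a line, she should inject morpholino and tracer into one blastomere at about the 16-cell stage and check that the effect persists in flat tissue.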